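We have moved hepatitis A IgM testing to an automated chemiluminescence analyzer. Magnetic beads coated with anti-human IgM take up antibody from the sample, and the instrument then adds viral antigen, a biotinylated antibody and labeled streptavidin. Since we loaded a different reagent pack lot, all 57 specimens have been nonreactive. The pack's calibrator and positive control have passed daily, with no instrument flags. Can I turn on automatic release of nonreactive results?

First make release conditional on an independent, confirmed hepatitis A IgM serum reading reactive in each run. Choose a consistently low positive and pair it with a negative serum.

Beads depend on the same binding chain as a capture plate. If your calibrator and control are biotinylated IgM, they collect labeled streptavidin and emit light even with useless antigen or detection antibody. The analyzer would then miss every case without raising a flag.

Rerun the 57 specimens with those two sera. Should the known positive come back nonreactive, withhold the results and use another validated assay.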